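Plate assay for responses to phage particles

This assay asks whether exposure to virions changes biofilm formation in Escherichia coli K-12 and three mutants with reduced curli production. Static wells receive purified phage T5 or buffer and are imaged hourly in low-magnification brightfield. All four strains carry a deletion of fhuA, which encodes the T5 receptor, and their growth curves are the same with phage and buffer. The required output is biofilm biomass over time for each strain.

1. Establish whether the cultures lyse. Extensive lysis can drive matrix-deficient cells into large aggregates that pass for biofilm, and segmentation must then be calibrated on a phage-treated matrix-null strain. These strains lack the receptor and grow normally with T5, so that cause is absent and ordinary thresholding is appropriate.

2. Invert each image, normalize local contrast, and apply a Gaussian blur. This makes colonies bright while reducing uneven illumination and pixel noise.

3. Choose one threshold that leaves blank wells empty and captures faint colonies. Use it throughout, because adjusting it by strain would distort the comparison.

4. Median-filter the mask to remove isolated pixels, and keep large objects. With no lysis aggregates to remove, an upper size limit would only risk discarding colonies that have grown together.

5. Sum the inverted intensity inside the mask for every frame, so that both the extent and the darkness of colonies contribute.

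6. Inspect several mask overlays to catch bubbles or missed colonies. Then compare phage with buffer for each strain, using independent cultures as replicates because successive frames are not independent.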